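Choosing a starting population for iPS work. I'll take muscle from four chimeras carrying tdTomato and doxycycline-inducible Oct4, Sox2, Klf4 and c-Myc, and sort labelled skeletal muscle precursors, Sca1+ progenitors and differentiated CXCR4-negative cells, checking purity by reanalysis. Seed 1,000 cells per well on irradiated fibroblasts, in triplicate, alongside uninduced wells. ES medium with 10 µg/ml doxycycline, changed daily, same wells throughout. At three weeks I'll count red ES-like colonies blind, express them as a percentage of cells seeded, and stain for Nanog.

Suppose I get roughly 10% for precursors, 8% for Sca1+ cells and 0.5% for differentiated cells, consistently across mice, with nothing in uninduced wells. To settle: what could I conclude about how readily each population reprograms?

If this result misled me despite clean sorts, empty uninduced wells and Nanog staining, I'd suspect the step from colonies to founding cells. Three weeks of medium changes could scatter cells into satellite colonies that pass every control.

How much scattering would that take? I'm counting about 100, 80 and 5 colonies per well. If all populations really gave five founders, each progenitor colony would need 15 to 19 satellites, while those from differentiated cells produced none. ES-like colonies are cohesive, I never passage them, and the gap recurs across mice. Some inflation is plausible, especially if colonies arise earlier, but that much is unlikely.

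Differentiated cells might also attach or divide less well. That could contribute substantially, but it is part of their usefulness as starting material, so it limits my explanation without changing my choice.

I'd conclude that precursors and Sca1+ progenitors both yield ES-like colonies much more readily than differentiated cells, by roughly 20-fold and 16-fold per cell seeded, provided the colonies are Nanog-positive. I wouldn't make much of 10% versus 8%, or treat either as an exact single-cell probability. I'd start with either progenitor population, and confirm growth without doxycycline before calling the resulting lines iPS cells.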